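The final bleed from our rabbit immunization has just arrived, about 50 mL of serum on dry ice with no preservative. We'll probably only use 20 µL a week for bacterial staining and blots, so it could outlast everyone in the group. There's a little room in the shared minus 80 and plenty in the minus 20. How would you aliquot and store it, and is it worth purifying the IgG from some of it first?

I'd keep it as serum, with the bulk at minus 80 and a glycerol working stock at minus 20. Diluted serum usually works well for both staining and blots, so there's no need to purify now.

Thaw it overnight in the fridge, mix gently but thoroughly, and spin out any precipitate. You'll use only about 1 mL a year, so mix 10 mL with an equal volume of sterile glycerol and store that as twenty 1 mL aliquots at minus 20. These stay liquid, so you can pipette without thawing, and each will last about six months. Mark on them that they need twice the usual volume.

Freeze the other 40 mL neat as ten 4 mL portions in gasketed screw-cap tubes. Put as many as fit in the minus 80 and the rest in the minus 20, where they will also keep for years provided it isn't frost-free. Using both protects you against a freezer failure. If you prefer a fridge tube, add 0.02% sodium azide, bearing in mind that it inhibits HRP and can affect live bacteria.

Protein A purification of a few mL is worthwhile if you later want to label the antibody directly. It won't remove the rabbit's other antibacterial IgG, so tackle cross-reactivity by adsorbing against a strain lacking your antigen. For staining live cells, heat a portion at 56 °C for 30 minutes to inactivate complement. Save any preimmune serum as your negative control.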